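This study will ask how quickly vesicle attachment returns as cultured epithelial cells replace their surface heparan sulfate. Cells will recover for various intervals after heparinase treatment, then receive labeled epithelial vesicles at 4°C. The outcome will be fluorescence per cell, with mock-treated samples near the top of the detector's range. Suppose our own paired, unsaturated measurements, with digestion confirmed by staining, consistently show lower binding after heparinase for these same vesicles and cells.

**Basis for the measurement range.** Placing controls near full scale is risky when the direction of the digestion effect is unknown or inferred only from heparin blocking. With vesicles from uninfected Hs27 fibroblasts on Hs27 cells at 4°C, digesting heparan sulfate from either surface raises attachment roughly 2- to 2.5-fold, although the preparations bind heparin and are partly inhibited by it. Such a rise can saturate the detector and be underestimated.

Because findings vary among laboratories, the direction needs a local check on mock-treated and digested cells. Our paired measurements supply that check. They cover this exact pairing, with verified digestion and no saturation, and the direction is downward.

**Acquisition.** Each recovery interval will have a matched mock control receiving an equal vesicle dose. Samples will be washed, fixed and imaged at identical settings, with controls bright but below saturation. Parallel coverslips will be immunostained for heparan sulfate.

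**Analysis.** Within each repeat, we will divide background-subtracted fluorescence per digested cell by the matching mock value and plot the ratio against recovery time. We will keep the planned range and measure loss and recovery.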